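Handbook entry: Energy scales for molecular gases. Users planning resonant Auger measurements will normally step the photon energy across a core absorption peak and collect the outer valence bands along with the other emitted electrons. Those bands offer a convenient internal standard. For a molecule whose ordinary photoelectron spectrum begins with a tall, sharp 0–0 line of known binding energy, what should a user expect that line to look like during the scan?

Compare spectra taken on the resonance and several eV below it before choosing a standard. A dominant 0–0 line can become unidentifiable on resonance. This happens in gaseous pyrrole at the carbon K-edge, where the second band changes much less. For other molecules, treat it as a risk to check.

1. Hold the slits and pass energy fixed, so that settings cannot explain a difference.
2. Superimpose the spectra in binding energy, using calibrated photon energies and no peak matching. A line lost only on resonance signals real reshaping, while one lost everywhere suggests inadequate resolution or signal.
3. Prefer the 0–0 line wherever it remains resolved and securely assigned. Never guess, because choosing a higher vibrational level makes all kinetic energies too high.
4. Failing that, try the prominent peak of the least altered band. Verify that it remains measurable and stationary, since any movement enters your uncertainty.
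5. Shift the axis so that the accepted peak lies at the photon energy minus its direct binding energy, as energy conservation requires.

If every band is unstable, calibrate with a reference gas.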